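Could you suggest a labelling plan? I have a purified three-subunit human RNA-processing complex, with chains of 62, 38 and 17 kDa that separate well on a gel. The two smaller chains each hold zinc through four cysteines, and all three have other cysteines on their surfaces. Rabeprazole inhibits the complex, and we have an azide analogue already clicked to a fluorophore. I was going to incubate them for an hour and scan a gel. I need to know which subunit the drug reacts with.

Cap the free thiols with N-ethylmaleimide (NEM) first, and label for only minutes. Your probe attaches through a disulfide, so during that hour other cysteines could release it or carry it to another subunit. Quenching afterwards cannot reverse this. Zinc-bound cysteines largely escape NEM yet still capture the probe.

Prepare the complex at 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, without reductants or chelators. Mix 10 µL with 10 µL of fresh 40 mM NEM and leave it for 10 minutes at room temperature. With the NEM still present, add 10 µL of 3 µM probe. After 2.5 minutes, add non-reducing sample buffer and run the gel.

Evidence for the benefit is limited, and NEM can damage zinc sites, so compare 0, 1, 10 and 50 mM and keep the lowest concentration giving a sharp, selective band. That band identifies the target but does not measure occupancy. For negative controls, use the non-activatable thioether analogue and reduce one labelled sample. Both lanes should be dark.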